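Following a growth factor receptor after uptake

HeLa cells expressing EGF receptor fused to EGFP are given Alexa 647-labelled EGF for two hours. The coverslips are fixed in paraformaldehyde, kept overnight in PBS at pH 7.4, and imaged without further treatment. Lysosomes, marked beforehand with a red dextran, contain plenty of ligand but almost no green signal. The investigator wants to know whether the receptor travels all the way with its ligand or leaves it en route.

Most people would first calculate the overlap between the two channels and read a low value as recycling or degradation. That calculation counts only tags that are shining. The fluorescent fraction of EGFP is roughly 1/(1 + 10^(6 − pH)), less than a tenth at lysosomal pH, while Alexa 647 stays bright. Even a tag on the cytosolic tail can meet acid after sorting into intraluminal vesicles.

Fixation and a night in neutral buffer do not guarantee that the tag has recovered. Lysosomal GFP can remain dark in such cells and appear once they are permeabilized, so permeabilize at neutral pH before interpreting its absence.

1. Load parallel cultures with fixable dextran for one hour and chase for six. Run the uptake, including no-ligand and untransfected controls.
2. Fix in 4% paraformaldehyde for 15 minutes.
3. Treat one set with 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Leave the other unpermeabilized.
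4. Stain the treated set for LAMP-1. Image both in neutral buffer with identical acquisition and display settings.
5. Compare background-subtracted GFP within dextran-positive compartments in both sets. Switching to LAMP-1 outlines would bring in late endosomes, where GFP may survive better.

Signal that emerges with saponin means that the tag arrived and was masked. The no-ligand control shows whether EGF drove its delivery.

If nothing emerges, try an anti-receptor antibody and lysosomal protease inhibitors, since saponin cannot restore digested GFP. Report "not detected" and state whether cells were permeabilized. Also follow total receptor for 24 hours by immunoblotting or flow cytometry, with a probe that does not compete with EGF. A decline supports degradation, but a steady level does not exclude delivery.

Evidence for this unmasking is limited and qualitative, and residual acidity is an unproven explanation. The paired coverslips show whether it happens in your cells.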